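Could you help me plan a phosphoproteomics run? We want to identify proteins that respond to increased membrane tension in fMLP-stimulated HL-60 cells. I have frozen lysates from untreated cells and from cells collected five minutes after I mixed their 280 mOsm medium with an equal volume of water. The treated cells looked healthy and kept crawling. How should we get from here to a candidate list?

Hold the lysates, because your treatment may not have raised tension. These cells can buffer 140 mOsm, and continued crawling suggests yours did. Expect higher tension and lost polarity at 70 mOsm, although labs disagree, so test your own culture.

Try one, two and three volumes of water, keeping fMLP constant. Measure tether force by atomic force microscopy on the same cells before and five minutes after dilution. Collect lysates at the gentlest dose that consistently increases force. Otherwise, your candidates could reflect dilution without any appreciable tension change.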